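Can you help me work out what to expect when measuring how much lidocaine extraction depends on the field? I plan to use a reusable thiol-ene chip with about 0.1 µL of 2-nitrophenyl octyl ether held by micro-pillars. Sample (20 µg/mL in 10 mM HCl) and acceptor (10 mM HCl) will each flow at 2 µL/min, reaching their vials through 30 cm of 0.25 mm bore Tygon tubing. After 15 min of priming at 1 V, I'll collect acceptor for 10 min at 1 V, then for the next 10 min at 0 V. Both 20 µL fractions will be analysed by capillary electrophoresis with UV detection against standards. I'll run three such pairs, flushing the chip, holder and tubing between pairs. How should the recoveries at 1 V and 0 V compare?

Your 0 V fraction will probably show roughly three quarters of the 1 V recovery, even if extraction stops completely without the field.

The outlet tubing holds about 15 µL, which takes over seven minutes to clear at 2 µL/min. Priming fills it with acceptor extracted at 1 V, so your first fraction is valid, but most of the next 20 µL was also extracted at 1 V. True passive transfer should be near zero because lidocaine is protonated in 10 mM HCl. Flushing between pairs won't fix carryover within each pair.

After switching off, discard about 15 to 20 minutes of flow before collecting, or run 0 V first on a clean system.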